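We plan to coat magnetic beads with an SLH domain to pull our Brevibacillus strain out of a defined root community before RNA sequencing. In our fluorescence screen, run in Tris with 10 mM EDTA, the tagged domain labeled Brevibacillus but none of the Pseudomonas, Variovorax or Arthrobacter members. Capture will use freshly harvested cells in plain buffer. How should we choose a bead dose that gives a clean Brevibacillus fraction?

Recheck selectivity before choosing a dose. EDTA can dislodge lipopolysaccharide and S-layers, so members that looked dark may carry surface ligands during capture and contaminate your fraction.

Split a culture of every member, including both Gram-negatives, and repeat the staining with and without EDTA. Compare intact cells with tag-only and validated nonbinding-mutant controls. Treat any member specifically labeled without EDTA as liable to be captured. How often this happens is unknown. If only Brevibacillus labels, titrate the beads in capture buffer. Otherwise, change the domain or add another separation step.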